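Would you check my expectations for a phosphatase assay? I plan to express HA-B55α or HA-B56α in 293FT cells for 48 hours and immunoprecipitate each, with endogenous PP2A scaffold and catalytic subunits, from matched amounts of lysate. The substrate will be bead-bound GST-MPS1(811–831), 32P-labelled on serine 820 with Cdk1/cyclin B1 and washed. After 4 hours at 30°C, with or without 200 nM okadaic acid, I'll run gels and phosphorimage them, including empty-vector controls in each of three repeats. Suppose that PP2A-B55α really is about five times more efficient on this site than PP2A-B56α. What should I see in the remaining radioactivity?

Matched lysate doesn't guarantee matched enzyme, since the two tagged subunits may recover different amounts of active holoenzyme. To erase a fivefold advantage, though, the B56α precipitate would need about five times more. With the same tag, cells and endogenous partners, a smaller imbalance is more likely, which would alter the gap without reversing it.

You should therefore see less radioactivity remaining with B55α than with B56α. Empty-vector samples should keep most of their label, as should those with 200 nM okadaic acid, which inhibits both holoenzymes.

The bands needn't differ fivefold, because loss of label is roughly exponential. As an illustration, if B56α leaves 70%, an equal amount of B55α would leave about 17%. Even a twofold excess of B56α enzyme would still leave about 50%. If both bands are nearly gone at 4 hours, shorten the incubation to reveal the gap. To put a number on the preference, compare the negative logarithms of the fractions remaining, each divided by the catalytic subunit recovered on a blot.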